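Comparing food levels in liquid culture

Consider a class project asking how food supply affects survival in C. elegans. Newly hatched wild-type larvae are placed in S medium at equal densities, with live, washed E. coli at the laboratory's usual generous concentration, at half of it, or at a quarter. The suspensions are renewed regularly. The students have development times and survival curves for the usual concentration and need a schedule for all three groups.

Before reducing a larval diet, consider how the food was prepared. Heat-killed E. coli can be barely sufficient for growth, probably because heating destroys essential nutrients, so even halving it may send larvae into dauer arrest. With such food, one restricts only adults or first demonstrates maturation on the lower ration.

These students are feeding live bacteria, which can generally be diluted much further, on the order of tens of times, before larvae arrest. A fourfold reduction from a generous ration lies well within that range. The project can proceed as designed, with all three diets beginning at hatching.

Set up replicate cultures at each concentration, keeping temperature, volume and feeding times alike. Use the existing development times to plan the work, and note when each group reaches adulthood, as in any lifespan assay. Keep offspring out of the counts by the same method throughout. Score deaths every two days, and censor animals that are lost or accidentally injured. Finally, plot Kaplan-Meier curves and compare the diets with a log-rank test.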